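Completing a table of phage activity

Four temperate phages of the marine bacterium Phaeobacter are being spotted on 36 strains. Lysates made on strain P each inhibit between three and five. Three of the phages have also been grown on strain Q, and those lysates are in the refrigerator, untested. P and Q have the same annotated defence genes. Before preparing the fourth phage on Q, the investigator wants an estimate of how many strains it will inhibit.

Carrying over the count from P assumes that the genome alone sets host range. Yet the producing cell can move spot coverage from around a tenth of a panel to over two thirds. Matching restriction-modification genes give no assurance against this, and neither do identical phage sequences or CsCl purification.

The best guide is in the refrigerator, because one host may generally yield broader stocks. Spot the three pairs of lysates together at equal titre in triplicate, recording clear and turbid zones as separate kinds of positive. For each phage, divide the Q count by the P count. Multiply the fourth phage's P count by the median ratio, capping the answer at 36. If Q broadens the others severalfold, centre the forecast on a severalfold increase.

Keep the interval wide, since three phages are few, some may not respond, and no general multiplier is established. Then test the fourth directly. Before calling any added strain a productive host, plate dilutions and divide its plaque titre by that on a common reference strain.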